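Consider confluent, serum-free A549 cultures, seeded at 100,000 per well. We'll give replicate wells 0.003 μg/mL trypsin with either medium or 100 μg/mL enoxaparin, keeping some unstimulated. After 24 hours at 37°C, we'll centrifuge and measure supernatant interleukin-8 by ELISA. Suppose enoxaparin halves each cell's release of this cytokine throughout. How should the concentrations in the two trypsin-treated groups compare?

Interleukin-8 is secreted into the medium and accumulates there, so the concentration we measure at 24 hours reflects the number of cells, the amount each has released over that period, and the volume of medium. Centrifugation removes detached cells and debris, and the ELISA converts the remaining cytokine into a concentration against a standard curve. With equal volumes and equal cell numbers, the ratio between wells is the ratio of release per cell.

We might ask whether enoxaparin could also leave us with fewer living cells, which would lower the reading further. It would have to kill a substantial fraction, or hold back growth that was occurring in the comparison wells. Neither is likely here. The cultures start from the same seeding, are already confluent, and have no serum, so there is little proliferation to inhibit in a single day. Enoxaparin at 100 μg/mL, roughly 20 μM, is a highly charged, water-soluble polysaccharide that we would not expect to kill these epithelial cells over that time. The trypsin is shared by both groups and, at 3 ng/mL, is roughly a hundred thousand times more dilute than the solutions used to detach cells. Even a 5% loss of cells would only move the result from 50% to about 48% of the comparison value, which is within ordinary ELISA scatter.

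We therefore expect the trypsin-plus-enoxaparin wells to contain about half the interleukin-8 concentration of the trypsin-plus-medium wells. Because release is halved throughout the incubation, the accumulated total is halved too, whatever the time course of secretion. If, for illustration, trypsin alone gave 2,000 pg/mL, we would expect about 1,000 pg/mL with enoxaparin. The unstimulated wells will show us how much trypsin raised release above baseline, and the twofold difference between the treated groups will reflect reduced release per cell.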